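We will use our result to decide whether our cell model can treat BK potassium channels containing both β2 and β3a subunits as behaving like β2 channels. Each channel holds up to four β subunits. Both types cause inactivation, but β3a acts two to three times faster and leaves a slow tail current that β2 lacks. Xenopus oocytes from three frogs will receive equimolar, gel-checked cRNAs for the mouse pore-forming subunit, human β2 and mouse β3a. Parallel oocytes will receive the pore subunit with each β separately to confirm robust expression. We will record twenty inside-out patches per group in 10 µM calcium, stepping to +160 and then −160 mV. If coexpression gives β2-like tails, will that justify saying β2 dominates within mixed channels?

A β2-like tail would tell us about dominance only if the patch held plenty of mixed channels in which β3a had a chance to act. Outright failure of the β3a cRNA would show in the parallel oocytes, as would any inability to resolve its slow tail at −160 mV in 10 µM calcium, so neither worries us. Twenty patches across three frogs should also be ample for such a distinctive difference.

Equimolar RNA, however, need not give equal amounts of assembled protein. The two subunits can differ in translation, folding and affinity for the pore. The separate injections would hide this, because a weakly incorporated subunit can fill every site when alone and still lose most of them to a competitor. More patches would simply repeat that bias.

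How much imbalance would it take? Suppose the inactivation domains compete independently, with β3a acting 2.5 times faster. In a channel with two of each, β3a gets there first five times in seven, so we would expect prominent slow tails, and their absence would look like striking dominance. But if β3a fills only a tenth of the sites at random, 0.9 to the fourth power, or 66 percent, of channels contain none. Another 29 percent contain one, which beats three β2 domains about 45 percent of the time. Including the few remaining channels, only about 17 percent of first inactivation events belong to β3a, falling to 9 percent if it fills a twentieth of the sites. The patch would look largely like β2 even though its mixed channels behaved quite differently.

So β2-like tails would not justify the claim. We are confident of the ambiguity, though we cannot predict how unequal incorporation will be. Before simplifying the cell model, we should shift the RNA ratio toward β3a and record repeated sweeps from single-channel patches, counting how often each kind of tail occurs in channels that show both and therefore demonstrably contain both subunits.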